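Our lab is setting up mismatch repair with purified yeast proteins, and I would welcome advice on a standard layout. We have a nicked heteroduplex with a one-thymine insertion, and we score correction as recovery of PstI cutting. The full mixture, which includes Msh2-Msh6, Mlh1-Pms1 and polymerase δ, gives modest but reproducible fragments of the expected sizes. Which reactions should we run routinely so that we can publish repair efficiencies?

Most people would leave out Msh2-Msh6 and subtract that lane, but this can mislead in both directions. It can overstate background, because polymerase δ may displace strands more freely without the complex. It also misses false product. PstI nicks uncorrected +T DNA on its insertion-free strand, and an adjacent Mlh1-Pms1 nick on the other strand finishes the break. That second nick depends on Msh2-Msh6.

I would make three reactions routine:

1. Run the full mixture to measure total cleavage.
2. Run an identical mixture, including Msh2-Msh6, with storage buffer replacing the polymerase. This captures breakage without synthesis.
3. Run the full mixture with Msh2-Msh6(F337A) replacing wild type. It still curbs displacement but is defective in binding mispairs, so recognition-dependent product should be lost.

Express fragments as a percentage of fragments plus full-length linear DNA after PstI digestion and linearization. Publish the first two values, with the first minus the second as your approximate efficiency. During setup, also treat covalently closed, supercoiled substrate with PstI alone. The appearance of nicked circles confirms single-strand cutting.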